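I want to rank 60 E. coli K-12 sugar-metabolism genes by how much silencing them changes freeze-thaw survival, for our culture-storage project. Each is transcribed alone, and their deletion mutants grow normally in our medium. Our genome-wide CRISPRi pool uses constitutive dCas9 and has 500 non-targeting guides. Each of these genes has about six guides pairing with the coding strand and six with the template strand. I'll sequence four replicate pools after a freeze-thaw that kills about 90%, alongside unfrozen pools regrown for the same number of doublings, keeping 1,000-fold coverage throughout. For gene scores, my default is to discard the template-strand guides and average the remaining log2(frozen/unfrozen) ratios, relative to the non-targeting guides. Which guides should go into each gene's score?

The score should average guides that are expected to silence the gene. Within a transcribed region in E. coli, dCas9 blocks RNA polymerase efficiently when the guide pairs with the coding, or non-template, strand. Guides pairing with the template strand generally repress weakly. This screen uses that same organism and mechanism, and the default retains the correct orientation. Including the other six guides would be expected to dilute real effects. Either orientation can work at a promoter, but discarding any such template-strand guides still leaves about six suitable guides per gene.

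Silencing can spread to downstream genes in an operon, but each of these genes is transcribed alone. Constitutive repression could deplete strains before freezing, but the deletion mutants grow normally, and unfrozen pools regrown for the same number of doublings account for ordinary growth differences.

The kill could introduce sampling noise. However, even if 1,000 cells per guide fell to 100 survivors, the error would be about 10%, or 0.14 log2 units. Across six guides and four replicates, that shrinks to about 0.03, and maintaining 1,000 survivors makes it smaller still.

Individual guides may have off-target or sequence-specific toxic effects. The unfrozen comparison largely removes their growth component, and averaging six different sequences limits the remainder. Template-strand guides have different sequences, so they would not control for these effects. The 500 non-targeting guides already provide a baseline for carrying dCas9 and a guide.

The default therefore holds. Use the roughly six guides pairing with the coding strand, and average their log2(frozen/unfrozen) ratios relative to the non-targeting guides, as planned.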